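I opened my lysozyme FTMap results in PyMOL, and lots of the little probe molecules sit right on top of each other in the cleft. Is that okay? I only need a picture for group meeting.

Yes, that's exactly what you should see. FTMap places 16 types of small probe independently and then overlays the results, so the overlaps aren't clashes. A pile of probes marks a binding hot spot, and lysozyme's substrate cleft is where you'd expect the strongest one.

For a clear picture:

1. Keep the top two or three consensus sites visible and switch off the rest. They are ranked from 000, and the last number in each object's name is its probe cluster count.
2. Show the protein as a light grey surface and the probes as sticks, with one bright colour per site.
3. Type "bg_color white", then turn the protein so that you're looking into the cleft. If the surface hides the probes, use "set transparency, 0.4" and show the cartoon underneath.
4. If it's hen egg white lysozyme, show and label the catalytic residues Glu35 and Asp52 to orient your audience.
5. Export with "png lysozyme.png, width=2000, dpi=300, ray=1", and save the session in case you want another angle.

A caption such as "Overlapping FTMap probes mark predicted binding hot spots in the substrate cleft" will head off the same question at the meeting. It's also handy to know your top site's count, since 16 or more clusters is the usual mark of a strong hot spot.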